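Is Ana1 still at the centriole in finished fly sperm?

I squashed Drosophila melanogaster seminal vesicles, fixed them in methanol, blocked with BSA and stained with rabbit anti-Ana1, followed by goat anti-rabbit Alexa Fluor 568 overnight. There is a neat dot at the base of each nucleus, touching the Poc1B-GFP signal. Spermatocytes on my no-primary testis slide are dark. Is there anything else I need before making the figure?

Yes, you need mature sperm stained with the secondary alone, incubated and imaged exactly as before. Most goat and donkey IgG conjugates label that spot without any primary. Spermatocyte centrioles can stay dark with the same reagent, so your control misses the problem. The false signal also partly overlaps the centriole, so touching Poc1B-GFP settles nothing.

Restain with an anti-rabbit alpaca VHH nanobody or a chicken IgY anti-rabbit secondary. Changing dyes or moving to donkey is unreliable. Incubate overnight at 4 °C, wash three times for five minutes in PBS with 0.1% Triton X-100 and three times in PBS, then counterstain DNA and mount. IgY and VHH conjugates can leave this region blank, but few have been checked, so test yours alone on mature sperm at its working dilution.

Your rabbit primary is IgG too and might stick, so add a slide with matched nonimmune rabbit IgG. If the dot appears only with anti-Ana1, confirm it with fluorescently tagged Ana1 or with sperm lacking the protein, if you can obtain them.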